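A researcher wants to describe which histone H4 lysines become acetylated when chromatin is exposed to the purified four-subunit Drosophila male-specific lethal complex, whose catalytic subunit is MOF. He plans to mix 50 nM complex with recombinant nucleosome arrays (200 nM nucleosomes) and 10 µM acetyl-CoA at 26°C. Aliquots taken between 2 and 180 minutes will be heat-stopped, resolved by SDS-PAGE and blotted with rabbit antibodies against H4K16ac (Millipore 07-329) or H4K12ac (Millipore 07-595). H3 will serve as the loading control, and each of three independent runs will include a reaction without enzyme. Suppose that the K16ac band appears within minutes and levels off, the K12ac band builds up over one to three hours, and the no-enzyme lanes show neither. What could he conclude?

Recombinant histones start out unacetylated, so bands that appear only with enzyme reflect acetylation by the preparation. The blank lanes exclude appreciable chemical acetylation by acetyl-CoA and antibody binding to unmodified H4. They do not show whether each antibody distinguishes one acetylated lysine from another.

The main concern is therefore that the K12ac antibody might recognise acetylated K16, only four residues away. To explain the result, that cross-reaction would have to supply most of the K12ac signal, which should then rise within minutes and level off along with K16ac. Instead, it keeps building for hours after the K16ac band has stopped changing. Weak cross-reaction could contribute a little early background, but a constant amount of K16ac cannot generate a growing band. A saturated K16ac blot could conceal some further increase, but it would have to hide a large, prolonged rise, and a shorter exposure or lighter loading would readily reveal that. Genuine K12 acetylation is the much simpler explanation.

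A second concern is that the K16ac plateau might reflect exhausted cofactor or inactivated enzyme. However, 200 nM nucleosomes provide 400 nM H4, so acetylating all four tail lysines would consume only 1.6 µM of the 10 µM acetyl-CoA. The continuing K12ac rise also shows that the reaction remains active. The plateau most likely reflects depletion of accessible K16 sites, although it does not demonstrate complete occupancy.

He could conclude that, under these conditions, the complex acetylates H4K16 rapidly and H4K12 more slowly, so it prefers K16 without being absolutely specific for it. That conclusion rests on the shapes of the time courses, since intensities from different antibodies cannot be compared as amounts. The blots leave open whether K5 and K8 are modified, whether both marks occupy the same tail, and whether appreciable K12 acetylation by this complex occurs in cells.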